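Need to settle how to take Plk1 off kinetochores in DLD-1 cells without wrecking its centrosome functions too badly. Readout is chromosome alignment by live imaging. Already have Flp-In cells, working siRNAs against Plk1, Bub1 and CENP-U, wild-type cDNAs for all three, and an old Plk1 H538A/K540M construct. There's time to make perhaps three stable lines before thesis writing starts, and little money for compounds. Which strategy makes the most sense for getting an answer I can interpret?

I'd remove Plk1's docking sites on Bub1 and CENP-U, its main kinetochore receptors. Plk1 H538A/K540M also disrupts centrosome targeting, while Bub1 depletion alone affects alignment independently of Plk1.

First check that double knockdown removes kinetochore Plk1 in your cells, then make three siRNA-resistant lines:

1. Wild-type Bub1 provides the rescue control.
2. Bub1 T609A loses Plk1 docking while keeping its other domains.
3. CENP-U T78A is optional and would need its own wild-type control, so I'd keep this slot in reserve.

Deplete Bub1 in both Bub1 lines, with and without CENP-U siRNA. The key comparison is T609A against wild type with CENP-U depleted, since both share any other effects of losing CENP-U.

Match expression, stain for Plk1 at kinetochores and centrosomes, and score alignment time in cells with bipolar spindles.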